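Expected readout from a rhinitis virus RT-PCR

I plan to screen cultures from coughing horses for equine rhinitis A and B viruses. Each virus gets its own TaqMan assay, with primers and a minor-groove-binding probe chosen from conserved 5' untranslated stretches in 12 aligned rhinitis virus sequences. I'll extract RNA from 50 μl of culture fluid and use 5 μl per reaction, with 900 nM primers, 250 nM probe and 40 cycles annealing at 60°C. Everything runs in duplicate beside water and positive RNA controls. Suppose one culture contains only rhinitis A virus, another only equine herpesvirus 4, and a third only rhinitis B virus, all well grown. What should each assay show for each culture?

Let's follow a rhinitis A genome from the culture fluid. It sits protected in its capsid until lysis buffer frees it and inactivates the RNases around it. After washing and elution it is more vulnerable, but a well-grown culture supplies so many copies that even a tenfold handling loss would cost us only about three cycles. Reverse transcriptase copies it, and at each 60°C step the cDNA meets primers and probe. In the A assay they bind, and the polymerase cleaves the probe to release fluorescence.

Could it also light up the B assay, or could herpesvirus light up either? Herpesvirus DNA may well survive extraction, so we should assume it is there in quantity. But it would need to bind two primers, facing each other a short distance apart, with a probe site between them. Stray priming alone gives no signal, and short minor-groove-binding probes tolerate mismatches poorly. Herpesvirus has no equivalent target, and rhinitis A and B belong to different picornavirus genera, divergent enough that cross-detection is unlikely.

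Could our genome instead go unrecognised by its own assay? Twelve sequences cannot cover every field strain, but we chose conserved stretches, and with this much template an occasional primer mismatch would usually just delay the curve.

So we expect the rhinitis A culture to be positive only in the A assay, the rhinitis B culture positive only in the B assay, and the herpesvirus 4 culture negative in both through 40 cycles. The positives should rise early, with water flat and each RNA control amplifying in its own assay.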